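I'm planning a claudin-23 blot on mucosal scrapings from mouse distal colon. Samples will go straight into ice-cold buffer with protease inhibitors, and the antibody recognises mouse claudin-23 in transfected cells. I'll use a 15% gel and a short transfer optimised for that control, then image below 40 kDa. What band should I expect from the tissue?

**Best answer**

Degradation is the standard fear with gut samples, but you have cold buffer and inhibitors for that. Look instead at how every setting is tailored to one known positive. Such a method hides real targets that differ from its model. Fly geneticists who screen by PCR size can similarly miss mutants that lack the protein, possibly through a small, distant regulatory change.

Your gel, transfer and crop all favour the monomer. Human claudin-23 runs around 32 kDa in transfected HeLa cells but around 130 kDa in T84 colonic cells, probably as an SDS-stable oligomer. I can't say that mouse tissue does the same, but if so, you could see nothing and wrongly report no expression.

Leave the expected position open, because a transfected control doesn't predict it for a native claudin. Switch to a gradient gel and a transfer covering 15–250 kDa, and image the entire membrane. Run knockout tissue from the same colonic segment beside wild type. If none is available, get a provisional position from two independent knockdowns in mouse colonoids. The band to trust is the one that depletion removes, at whatever height.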